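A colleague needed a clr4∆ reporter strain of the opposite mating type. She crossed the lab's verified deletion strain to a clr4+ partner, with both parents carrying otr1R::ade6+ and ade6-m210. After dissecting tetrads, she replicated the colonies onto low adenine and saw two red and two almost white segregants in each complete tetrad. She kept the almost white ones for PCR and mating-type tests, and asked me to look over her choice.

Most people would take the palest segregants, and here that is correct. Choosing by whiteness misleads in ade6-DN/N strains, where clr4∆ is distinctly pink and whiter colonies can have chaperone, transcription or pigment defects. Both of her parents carry ade6-m210, however, so every segregant does too, and clr4∆ should be faint pink to nearly white. She should go ahead with her tests. Since labs have had mixed results with these shades, she can check hers by streaking the deletion parent alongside.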